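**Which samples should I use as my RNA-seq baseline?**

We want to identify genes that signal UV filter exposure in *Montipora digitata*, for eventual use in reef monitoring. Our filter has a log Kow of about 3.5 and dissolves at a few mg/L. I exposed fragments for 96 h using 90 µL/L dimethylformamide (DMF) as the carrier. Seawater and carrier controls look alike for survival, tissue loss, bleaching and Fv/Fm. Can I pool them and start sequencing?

Rerun the exposure from a saturated seawater stock, without DMF, before paying for sequencing. Your controls could match on those four measures even at fifteen times the conventional 100 µL/L ceiling. Yet below that ceiling, DMF can make this coral throw out its mesenterial filaments (digestive threads) within four days. Pooling could mix stressed and unstressed animals, and even the carrier baseline cannot show whether your markers work without DMF.

Stir surplus filter into seawater in glass for at least two days at tank temperature. Leave it for an hour, take the particle-free middle 80% with a glass pipette, and dilute to sublethal levels chosen from a pilot. Change solutions at 48 h and measure concentrations before and after, changing more often if losses top 20%.

If you cannot drop DMF, use roughly 6 µL/L or less throughout and keep the controls separate. Count fragments with ejected filaments or deeply withdrawn polyps under a stereomicroscope. An excess in carrier controls signals possible confounding. Do check, because the onset is uncertain and known from only one clone.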